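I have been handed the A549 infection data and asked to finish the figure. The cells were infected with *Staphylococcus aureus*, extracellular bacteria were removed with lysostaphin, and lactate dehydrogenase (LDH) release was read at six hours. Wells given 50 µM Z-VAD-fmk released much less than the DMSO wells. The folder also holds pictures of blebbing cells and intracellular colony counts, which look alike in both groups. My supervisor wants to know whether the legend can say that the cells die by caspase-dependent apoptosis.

First I should list what the drug can hit. Host cathepsins and calpains come to mind, but these wells contain two organisms. *S. aureus* secretes the cysteine protease staphopain A, which promotes epithelial death, and Z-VAD-fmk inhibits it. Most lysis at six hours can depend on that enzyme, so even partial inhibition might produce our rescue.

Do the counts help? They don't, because bacteria lacking staphopain A invade, escape the phagosome and begin replicating normally. Nor do the pictures, since staphopain-driven death includes blebbing and annexin V staining. Rescue by E-64d would be ambiguous too, as E-64 inhibits the enzyme even more strongly.

Here is what I need to do.

1. I will titrate Z-VAD-fmk against purified staphopain A with a fluorogenic substrate, going below and above 50 µM, with vehicle, no-enzyme and E-64 controls.
2. I will compare drug and DMSO using wild-type, staphopain A-deficient and complemented bacteria. After subtracting matched uninfected values, protection is 1 − (drug LDH / vehicle LDH). Adding enzyme to the medium is no shortcut, because killing needs cytosolic bacteria.
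3. I will keep sampling until the mutant causes enough lysis to measure protection. It may catch up by ten hours. If the drug still protects, it has another target. If protection disappears, the drug could be acting on staphopain A or on caspases downstream.
4. I will infect caspase-knockout cells, and separately image whether caspase activation precedes membrane rupture. Late activation would not show causation.

The direct inhibition is known from purified enzyme, so I can't say how much it matters inside cells. The drug-by-strain comparison and knockouts are reasoned controls rather than validated ones, and caspases may yet contribute.

For now, my legend will give the percentage reduction at six hours and add: "Because Z-VAD-fmk inhibits both host caspases and bacterial staphopain A, this does not establish caspase-dependent death."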